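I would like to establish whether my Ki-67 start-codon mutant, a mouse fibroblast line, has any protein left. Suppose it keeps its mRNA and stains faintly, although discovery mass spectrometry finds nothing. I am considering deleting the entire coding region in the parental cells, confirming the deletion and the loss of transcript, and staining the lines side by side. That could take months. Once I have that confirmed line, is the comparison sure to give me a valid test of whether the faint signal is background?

Yes. A verified, transcript-free null shows what your antibody stains when Ki-67 is absent. Without it, you could mistake partial loss for a knockout, because the surviving mRNA in these mutants can produce real protein that discovery mass spectrometry misses.

Start with the cheaper work. Confirm the mRNA level by qRT-PCR and check that your antibody binds downstream of the edit. Treat the signal as unresolved meanwhile, and subtract only independently measured background. The mutant must never be your blank, and omitting the primary antibody cannot expose its cross-reactions.

Next, treat mutant and parental cells with two independent siRNAs and a control siRNA. Confirm knockdown, wait for protein turnover, and use identical imaging. If both siRNAs lower the signal, it indicates residual protein. If it stays while parental staining clears, it is probably background. Weak knockdown tells you nothing.

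If the signal drops or remains in doubt, make the deletion. One workable route is to cut at the start codon and just beyond the stop codon with two TALEN pairs, supplying a GFP knock-in construct with homology arms. Co-transfect a hygromycin-resistance reporter of nuclease activity for enrichment, then screen about a hundred clones.

My yes depends on the verification, since a clone meant to carry a deletion can carry a rearrangement. Examine its locus, transcript and protein, including overexposed images of the cells that would normally stain most strongly.

Finally, stain all three lines in one session, within the linear range. Try (mutant − null)/(parental − null) for the fraction remaining, and regard the number as only a first estimate.

Go ahead with the plan. Call the signal background if it matches the null. If it reproducibly exceeds the null, describe your original line as strongly depleted and use the new one for any claim of absence.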